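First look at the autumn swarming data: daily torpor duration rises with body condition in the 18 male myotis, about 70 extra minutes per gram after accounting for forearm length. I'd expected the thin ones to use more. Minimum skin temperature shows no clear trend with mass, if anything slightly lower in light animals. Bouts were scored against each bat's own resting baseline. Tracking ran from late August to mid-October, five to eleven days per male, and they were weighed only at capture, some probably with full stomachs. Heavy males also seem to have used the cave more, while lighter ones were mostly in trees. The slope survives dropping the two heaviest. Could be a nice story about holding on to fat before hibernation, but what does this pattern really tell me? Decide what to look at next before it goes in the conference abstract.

So far it tells you that males that were heavier at capture were scored as torpid for longer, and I'd check the scoring first. Light males get at least as cold, yet score less torpor. Bats can stay cool for days, even around emergence, so their resting baselines may include torpid readings, lowering their thresholds and hiding bouts.

Plot each baseline against mass. Then rescore using each bat's 80th percentile of all valid readings minus 3°C, and cross-check with a common threshold, such as 28°C. The percentile is a rule of thumb that needs over a fifth of readings to be warm, so check it on each trace and treat durations as lower bounds where it falls among cold readings. Check too that signal gaps underground weren't scored as torpor.

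If the slope survives, roost and season could explain much of it. A cool cave favours long bouts, trees warm up by day, and males caught later are probably both fatter and facing colder weather. Fat males could be choosing the cave to conserve reserves, but that needs separate support.

Look at torpor against mass, with points marked by roost and capture date. Then add roost type, date and outside temperature to a mixed model with bat as a random effect, remembering that you have only 18 masses. Males that used both roosts are your best test of the roost effect. A mass slope that persists within roost types supports your story, while one that disappears points to roost or season. A meal can add a gram or more, so try time since sunset at capture as a covariate.

Rescore before submitting the abstract. If the pattern holds, report that heavier males spent longer in torpor and appeared to use the cave more, and offer fat conservation as a hypothesis.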